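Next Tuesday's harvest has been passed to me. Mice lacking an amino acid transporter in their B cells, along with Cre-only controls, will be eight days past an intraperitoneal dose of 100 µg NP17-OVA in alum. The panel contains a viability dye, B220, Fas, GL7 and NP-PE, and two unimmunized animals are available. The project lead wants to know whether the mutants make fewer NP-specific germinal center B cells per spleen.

First I should check that the immunogen suits the job. A conjugate this dense pushes germinal centers heavily toward NP. That causes trouble when someone asks whether a gene changes the contest between NP and OVA binders, because the OVA side has already all but lost. I would then reduce the loading, stain for both and compare their ratio under two conjugates with different winners.

Here the requested endpoint is the number of NP-specific cells per spleen. That is response size, and a strong NP response leaves plenty of room to see a fall. The existing design is right, so my plan is the usual one.

1. I will have the tubes coded and process both genotypes together, so that handling differences cannot track genotype.

2. I will dissociate each whole spleen, lyse the red cells, filter the suspension and count live cells. This count deserves the most care, since any error passes straight into the answer.

3. I will block Fc receptors and stain equal cell numbers with the existing panel, preparing single-color compensation controls alongside.

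4. I will gate live singlets, then B220+ cells, then Fas+ GL7+ cells, and finally NP binders. The unimmunized animals and a tube without NP-PE will help me place the gates. I will collect enough events to count a weak response reliably.

5. For each animal, I will divide NP-binding germinal center events by live singlet events and multiply by the live spleen count.

6. I will plot every mouse and compare genotypes on log-transformed counts, giving the fold difference and its confidence interval. Total B cell and germinal center numbers will go beside it, to show whether any shortfall simply follows a smaller B cell pool.

My write-up will describe the magnitude of the day 8 NP response. All that remains today is to book the cytometer.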